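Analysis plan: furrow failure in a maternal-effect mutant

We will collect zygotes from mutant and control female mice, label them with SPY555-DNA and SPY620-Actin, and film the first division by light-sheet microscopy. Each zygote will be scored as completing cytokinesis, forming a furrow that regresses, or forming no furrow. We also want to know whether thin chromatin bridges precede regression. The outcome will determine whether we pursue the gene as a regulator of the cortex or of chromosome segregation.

These scores come from dye signal, and that signal depends on both the structure and how well the zygote labels. A poorly labeled bridge can be scored as absent, sending us toward the wrong function for the gene. Live mouse zygotes are reported to label much more strongly with this dye pair if the zona pellucida is first removed with acid Tyrode's solution. We will therefore try removal before settling for intact staining.

1. Divide sibling control zygotes into intact and stripped groups of about 10. Strip by brief exposure to acid Tyrode's, then rinse promptly in KSOM.
2. Stain both groups in parallel in 500 µl of KSOM with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000, for 1.5 hours at 37°C in 5% CO2. Omit oil during staining, which is said to give more consistent labeling.
3. Wash into KSOM with each dye at 1:1,500 and image under mineral oil.
4. Compare background-subtracted intensity at the same cell-cycle stage, using identical, unsaturated settings chosen on the brighter group. Assess the channels separately, because the gain may not extend to both dyes.
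5. Follow mitotic timing and cleavage alongside unstained intact and unstained stripped controls. Stripping has not been shown to be harmless to zygotes, and these controls separate its effects from those of dye or light. This matters especially when division failure is the phenotype.
6. Give both genotypes the same final preparation, and choose exposures on zygotes prepared that way. Settings inherited from intact zygotes could saturate on stripped ones and obscure a bridge beside the main chromosome masses.

If stripped zygotes are clearly brighter, divide as well as intact ones, and provide signal we need for scoring, we will strip both genotypes and set exposures on zona-free zygotes. Otherwise, we will phenotype both with the zona on.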